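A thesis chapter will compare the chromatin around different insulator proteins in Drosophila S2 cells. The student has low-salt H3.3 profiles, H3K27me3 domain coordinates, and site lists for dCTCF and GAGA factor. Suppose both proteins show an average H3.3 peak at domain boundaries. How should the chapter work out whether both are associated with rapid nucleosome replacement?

Start with a simple balance. If H3.3 arrives at rate D and each molecule leaves with rate constant k, the steady amount is A = D/k. A large A can come from frequent arrival or slow departure, so two similar peaks need not reflect similar dynamics.

A second observable is therefore needed, and metabolic labeling supplies it by detecting recently made histones. In S2 averages, labeling rises with low-salt H3.3 at GAGA factor sites. At dCTCF-bound boundaries, it dips at the H3.3 peak, a mismatch absent from dCTCF sites over 1 kb from a boundary.

It follows that sites must be separated both by protein and by whether they lie within 1 kb of a boundary. For each group, average H3.3 and S2 labeling across sites and flanks.

Labeling could also fall simply because fewer nucleosomes are present, so add nucleosome density. The dip lies in depleted chromatin and doesn't demonstrate longer-lived nucleosomes.

The chapter should compare the proteins using labeling and density, and present the dCTCF boundary peak as H3.3 enrichment.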